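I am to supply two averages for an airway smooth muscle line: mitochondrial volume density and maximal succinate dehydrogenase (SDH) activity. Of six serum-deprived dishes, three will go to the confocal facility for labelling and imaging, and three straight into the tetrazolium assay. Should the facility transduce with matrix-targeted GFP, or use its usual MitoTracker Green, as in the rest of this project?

A live label alongside a functional measurement makes me pause, because probes can disturb whatever they attach to. In these cells, 200 nM MitoTracker Green for 15 minutes depresses maximal SDH activity, even with thorough washing and an artificial electron carrier. If I needed both numbers from one cell, I would choose GFP, which causes no detectable loss.

But the dye has to reach the cells whose activity I record, and those three dishes never meet it. Separate dishes yield only population averages, which is all I have been asked for.

GFP would add at least a day, and its higher volume readings would complicate comparison with the rest of the project. I will ask for MitoTracker and run the assay as usual.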